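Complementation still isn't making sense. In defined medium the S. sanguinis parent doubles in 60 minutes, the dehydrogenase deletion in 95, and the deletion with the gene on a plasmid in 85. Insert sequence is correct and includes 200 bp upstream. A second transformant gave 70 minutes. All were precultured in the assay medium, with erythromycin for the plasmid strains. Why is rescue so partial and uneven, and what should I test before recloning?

My first suspect for the partial rescue is the comparison itself, because only the complemented strains carry a plasmid and have seen erythromycin. Both can slow growth, even in resistant cells. That doesn't explain 70 versus 85 minutes, though. If that gap repeats, the transformants probably differ in plasmid copy number or integrity, or one carries a secondary mutation, which a slow deletion strain readily picks up in defined medium.

Before recloning, put empty vector into the parent and deletion, and the complementing plasmid into the parent. Compare these with both existing transformants and four to six fresh ones, using three independent cultures each. Preculture in rich medium with selection, wash, and run without erythromycin. Plate at the end with and without antibiotic to check retention. If the parent with empty vector also doubles in about 70 minutes, your better transformant is already fully rescued.

If the clones still disagree, sequence the whole plasmid from each and move both plasmids into fresh deletion stock. A growth rate that follows the plasmid implicates the construct, while a difference that disappears points to the original host's chromosome.

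If rescue is consistent but incomplete, consider expression next. Your 200 bp may contain no promoter if the gene sits inside an operon, while a multicopy plasmid can make too much dehydrogenase and upset redox balance. RT-qPCR will separate these, and slowing of the parent by the gene relative to empty vector also suggests excess. Measure the downstream gene in the same RNA, since a polar deletion can't be fully rescued by your gene alone. Low expression calls for the operon's real promoter, excess for a single chromosomal copy, and polarity for an in-frame deletion.

If it remains messy, restore the gene at its native locus with a silent marker. Failure of that repair to recover 60 minutes is your cue to sequence the deletion strain and remake it.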